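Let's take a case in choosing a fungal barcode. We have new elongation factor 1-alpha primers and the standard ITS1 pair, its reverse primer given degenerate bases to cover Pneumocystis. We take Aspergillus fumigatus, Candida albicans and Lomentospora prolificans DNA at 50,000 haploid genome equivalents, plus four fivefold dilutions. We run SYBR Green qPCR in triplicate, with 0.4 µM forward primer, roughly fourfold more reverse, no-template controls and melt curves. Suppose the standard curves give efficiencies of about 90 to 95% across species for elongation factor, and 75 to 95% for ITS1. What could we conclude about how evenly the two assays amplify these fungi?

Your comparison uses the same DNA for both assays, which helps, since a dirty extract would tend to distort both curves. The degenerate reverse primer could leave too little of the matching variant, but the fourfold excess offsets that, and any remaining penalty is a real property of the assay. Primer dimers could flatten the dilute end, but your lowest point still holds 80 genomes, and the melt curves and no-template controls should reveal them.

Ribosomal copy number also varies between species, as does any penalty from mismatches in the first cycles. Both mainly shift the curve's intercept, so they don't explain away different slopes. They do mean that equal efficiency needn't give equal signal per genome, which you can check from Cq values at matched input.

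You can reasonably conclude that the elongation factor assay amplifies these three fungi with more uniform efficiency than this ITS1 assay. The difference is large enough to matter: over 25 exponential cycles, 95% versus 90% compounds to roughly twofold, whereas 95% versus 75% gives roughly fifteenfold. Elongation factor should therefore distort their relative abundances less, although multicopy ITS1 may still be more sensitive. The conclusion applies to these species under these conditions, and a mixed mock community would show how well it carries into sequencing.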